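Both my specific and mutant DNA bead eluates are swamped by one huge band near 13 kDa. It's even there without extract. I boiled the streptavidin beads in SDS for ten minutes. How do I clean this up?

That band is streptavidin. Boiling in SDS breaks the tetramer and strips its roughly 13 kDa subunits off the beads, which is why it appears without extract. Elute more gently, as you only need to release the protein from the DNA.

- I'd use salt first. Elute twice with 25 µl of buffer containing 1 M NaCl, for 10 minutes each at room temperature. Pool, then desalt or TCA precipitate. Avoid KCl, which precipitates SDS.
- If recovery is poor, digest the bait with Benzonase, using about 25 U in low salt buffer with 2 mM MgCl2 for 30 minutes at room temperature. The enzyme may show near 30 kDa.
- For a quick gel or western, use sample buffer at room temperature to 37°C for 10 minutes, which releases much less streptavidin.

Put each eluate back on the magnet and transfer it again before heating, since stray beads will bring the band back. The first time, boil the spent beads and run them alongside to see whether anything specific stayed behind.

Your existing eluates are probably still usable. Run them on a 12% or gradient gel and cut matching regions above about 20 kDa for mass spec. Use the no-extract lane to spot residual streptavidin oligomers, and repeat with salt if your protein could be smaller than that.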